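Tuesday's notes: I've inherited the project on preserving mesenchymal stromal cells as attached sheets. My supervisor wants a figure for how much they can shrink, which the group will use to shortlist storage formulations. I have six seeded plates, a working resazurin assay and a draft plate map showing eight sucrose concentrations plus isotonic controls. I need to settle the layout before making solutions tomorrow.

If I follow this map, I'll be assuming that sucrose does nothing except withdraw water. But it can be harder on endothelial monolayers than nominally equivalent NaCl, so my figure might partly reflect my choice of solute. The evidence is inconsistent across labs, and I must find out how stromal cells behave. I'll pair each sucrose level with NaCl at the same osmolality, keeping buffer, plate and handling constant. If the responses split, I'll remeasure osmolalities and look for bare patches. I'll hand over a limit set before the harsher solute starts costing appreciable yield.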